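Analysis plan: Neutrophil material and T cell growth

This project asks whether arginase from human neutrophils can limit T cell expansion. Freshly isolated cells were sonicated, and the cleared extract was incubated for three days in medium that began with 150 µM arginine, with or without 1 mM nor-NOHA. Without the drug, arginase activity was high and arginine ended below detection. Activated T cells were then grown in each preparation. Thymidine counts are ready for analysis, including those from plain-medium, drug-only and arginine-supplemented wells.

We predict suppression and will analyze the counts as a straightforward test of arginine depletion.

Such a prediction can point the wrong way when intact neutrophils condition medium for a day or less. Those cells quickly release a small stimulatory factor, and their arginase has not yet had the two to three days it needs to dominate. Our material is a sonicate, which is not expected to enhance proliferation, and it had already exhausted the arginine before meeting the T cells. We therefore need no series of harvests to establish the direction.

For each donor, we will average replicate wells and divide by the mean for activated cells in plain medium. The primary comparison is extract against extract with nor-NOHA, paired by donor. Drug-only wells will show whether the inhibitor alters proliferation by itself.

We will attribute suppression to arginase if the extract ratio is below one and both the inhibitor and added arginine restore division. If rescue is incomplete, we will report the remaining suppression as unexplained.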